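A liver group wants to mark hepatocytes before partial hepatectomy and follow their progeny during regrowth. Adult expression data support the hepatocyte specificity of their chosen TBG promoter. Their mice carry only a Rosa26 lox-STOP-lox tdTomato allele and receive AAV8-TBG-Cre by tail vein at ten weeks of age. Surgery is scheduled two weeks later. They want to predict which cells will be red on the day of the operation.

The prediction follows from how a cell becomes red.

1. Cre removes the STOP cassette, and the altered DNA passes to every daughter cell. A cell is therefore red if recombination occurred in it or in any ancestor.

2. Recombination requires Cre to be present. The labeled population thus consists of cells that recombined after Cre first became available, together with their descendants.

3. For an inherited, constitutive driver, that window includes all of development. Mouse Tnfrsf17 (BCMA) shows the consequence. It is confined to antibody-secreting cells in adults but is briefly transcribed in 4- to 8-cell embryos, and its constitutive Cre labels the entire animal. Even a clean direct reporter in adults misses this history. Inherited drivers therefore call for inspecting expression at each stage from the oocyte through early post-implantation development.

4. These mice first receive the Cre gene at ten weeks. Their embryos contained no Cre construct, so nothing the promoter might do in an embryo could have been recorded. The window runs only from injection to surgery.

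5. Within that window, a cell must take up the vector and express enough Cre from its promoter. Intravenous AAV8 transduces mouse hepatocytes efficiently, and TBG directs expression to them. Adult promoter activity and vector tropism are therefore the right evidence.

The group should expect red hepatocytes, nearly all of them at an adequate dose, with bile duct cells and other non-parenchymal cells essentially unlabeled. Embryo transcriptomes would add nothing to this prediction.

They can go ahead with the ordinary checks. They should section the lobes removed at surgery, stain for HNF4α and CK19 to distinguish hepatocytes from duct cells, and count the red fraction of each. Reporter littermates given a vector without Cre supply the background. Those counts become the baseline for interpreting the regenerated liver.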